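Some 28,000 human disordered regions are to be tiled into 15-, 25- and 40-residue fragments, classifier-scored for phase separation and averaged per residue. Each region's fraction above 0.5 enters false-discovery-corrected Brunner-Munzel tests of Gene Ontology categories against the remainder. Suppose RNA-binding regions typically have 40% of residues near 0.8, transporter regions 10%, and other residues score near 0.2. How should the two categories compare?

Following a residue through your pipeline, it receives scores from the overlapping fragments that contain it, those become one average, and that average becomes a yes or no at 0.5. The region then contributes one fraction to a rank-based test.

The cutoff is where score magnitude gets discarded, so it could in principle decide the result. Here, though, the scores sit near 0.2 and 0.8, and any threshold from roughly 0.3 to 0.7 selects nearly the same residues. You would have to move it almost into one of those clusters to erase the contrast. Even without a threshold, the mean scores would be about 0.44 for RNA-binding regions and 0.26 for transporter regions.

Averaging can also lose signal, since a 40-residue window can dilute a short, high-scoring motif and blur the edges of longer patches. That could matter if one category had mainly short motifs, but your supposed values describe the per-residue scores, where the high patches have already survived. Some intermediate scores at their boundaries are unlikely to close a fourfold gap.

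Finally, each test compares a category with everything else, so the background determines whether it is called enriched or depleted. Transporters could fall below RNA-binding proteins yet still resemble the remainder, if that also sits near 10%.

You should expect RNA-binding regions to rank clearly above transporter regions, with typical fractions of about 0.4 versus 0.1, and that ordering should survive reasonable changes of cutoff. Provided the remainder lies between those values and the categories are well populated, RNA binding should be significantly enriched and transporters depleted. A direct Brunner-Munzel comparison would formally test the difference between the two. The finding would be that RNA-binding regions contain more sequence predicted to favour phase separation, which does not by itself show that the full proteins form condensates.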